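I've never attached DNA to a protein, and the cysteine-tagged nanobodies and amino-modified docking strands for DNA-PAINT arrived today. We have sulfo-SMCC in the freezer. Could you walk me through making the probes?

Activate the DNA with sulfo-SMCC, then couple it to the reduced nanobody. Allow a day, keeping each nanobody and strand pair separate.

1. Dissolve the DNA at 1 mM in PBS, pH 7.2. If it contains Tris or ammonium salts, exchange the buffer first, since amines compete.
2. Reduce 100 µg of nanobody (about 7 nmol) with 5 mM neutral TCEP for 30 to 60 minutes on ice, timed to finish when the DNA is ready.
3. Meanwhile, warm the sulfo-SMCC before opening and dissolve it fresh at 20 mM in dry DMSO. Add 35 µL to 35 nmol DNA in 150 µL PBS and leave for an hour at room temperature.
4. Desalt both separately into PBS with 1 mM EDTA, pH 7. Desalt the DNA twice, as leftover linker caps cysteines. Use G-25 suitable for short oligos, or ethanol precipitation, since 7 kDa columns can retain docking strands.
5. Mix immediately, with three to five DNA equivalents, for two hours at room temperature or overnight at 4 °C.
6. Purify on Superdex 75, or by anion exchange for better removal of unconjugated nanobody. Without a chromatography system, nickel resin removes free DNA from His-tagged probes.
7. Check for an upward shift on SDS-PAGE, expecting one conjugate band for a single cysteine tag. Poor conversion usually means hydrolysed linker or reoxidised cysteine. Additional heavier bands may mean TCEP also opened the nanobody's internal disulfide, letting extra strands attach. If you see them, try reducing for only 15 minutes on ice and check whether they fade.

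Store aliquots at -20 °C in 50% glycerol, and try staining at 25 nM alongside a target-negative control.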